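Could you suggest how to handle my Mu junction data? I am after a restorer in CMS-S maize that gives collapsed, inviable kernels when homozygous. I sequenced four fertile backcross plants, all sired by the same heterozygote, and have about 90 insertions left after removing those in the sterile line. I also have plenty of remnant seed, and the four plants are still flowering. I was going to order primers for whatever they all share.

Order primers for insertions found in three of the four as well. Your cross recovered only pollen that could function in S cytoplasm, and new knockouts of many different genes provide that ability. One of your plants could be fertile for its own reason, and a four-way intersection would then erase your gene however deeply you sequenced.

Nobody knows the rate well. If it were 6% per plant, your risk would be 1 − 0.94^4, or about one in five. Accepting one absence cuts that to about 2%.

While you have pollen, put some from each plant onto known CMS-S heterozygotes for your restorer, and verify any missing insertion by PCR. If a noncarrier gives normal ears, it has a nonallelic restorer and your candidate survives. If about half the kernels collapse, that is real evidence against the candidate.

Four plants will let many bystanders through, so genotype a larger family from your remnant seed. Expect an occasional noncarrier there too, and use the count to estimate your own rate. Finally, seek independent alleles that restore fertility and fail to complement the kernel defect.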